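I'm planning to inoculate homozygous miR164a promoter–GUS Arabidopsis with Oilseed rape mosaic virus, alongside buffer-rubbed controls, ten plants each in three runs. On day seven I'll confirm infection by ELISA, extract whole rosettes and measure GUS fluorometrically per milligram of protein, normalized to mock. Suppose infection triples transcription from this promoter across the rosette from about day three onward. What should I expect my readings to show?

Your assay measures accumulated enzyme, so the first thing to consider is how quickly GUS catches up with transcription. It is a stable protein, and some of what you extract on day seven will predate the induction. If turnover and dilution by growth together replace half the pool every two to four days, as a rough estimate, four days of tripled synthesis would bring you to about 2 to 2.5 times mock. That lag reduces the difference but leaves it easy to see.

The denominator could also shift. This tobamovirus makes abundant coat protein, which counts in your protein assay, while infected leaves may lose some Rubisco. If coat protein added roughly 10 to 20 percent to the total, a 2.5-fold rise would read as about 2.1 to 2.3. Erasing the rise would take more than a doubling of extractable protein relative to the tissue, which is implausible.

Infection might also raise GUS regardless of promoter, by altering general expression, stabilizing the enzyme or relieving transgene silencing. To rival your signal, those effects would have to roughly double activity per milligram. An already stable enzyme has limited room for further stabilization over four days, and nothing you describe suggests a silenced line. A 35S–GUS line treated alongside would help you argue for promoter specificity, but these effects are unlikely to overturn the prediction.

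You should expect ELISA-positive rosettes to show clearly higher GUS activity per milligram of protein, most likely around 2 to 2.5 with mock set to 1, and approaching 3 if the rosettes are growing quickly. A reading somewhat below threefold would be fully consistent with the tripled transcription you propose.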